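Holding part of a model at the wrong setting transfers the error to the parts being fitted. Consider a surgical microscope that measures a fluorescent tumour marker. Leaked lamp light can tilt the spectral background upwards. Software that forbids this tilt gives less certain marker estimates, probably too low where signals are weak. The cure is to let the data choose the slope.

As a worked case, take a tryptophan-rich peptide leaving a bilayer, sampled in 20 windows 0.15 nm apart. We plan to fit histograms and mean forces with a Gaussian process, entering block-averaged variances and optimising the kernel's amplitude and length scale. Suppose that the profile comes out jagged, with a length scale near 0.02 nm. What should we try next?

The entered variances are settings that the data cannot revise. If such a setting leaves something out, the symptom surfaces in another parameter.

Here the variances act like the constrained background, and kernel mismatch like the leaked light. Allowed only sampling error, the fit shortens its length scale to follow every leftover deviation. We might blame poor sampling and spend weeks extending the runs, which would shrink the variances while leaving the mismatch.

Instead, refit the existing data with noise inferred alongside the kernel. Give all histogram values one unknown variance and all mean forces another. Put broad priors on the logarithms of the four parameters, permitting noise well above the block estimates. Run four No-U-Turn chains with 500 warmup steps and 1,000 draws, requiring R̂ below 1.01 and effective sample sizes above 200, and average the profiles. If underestimated noise was responsible, the length scale should recover and agreement with a weighted histogram profile should improve in well-sampled regions.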